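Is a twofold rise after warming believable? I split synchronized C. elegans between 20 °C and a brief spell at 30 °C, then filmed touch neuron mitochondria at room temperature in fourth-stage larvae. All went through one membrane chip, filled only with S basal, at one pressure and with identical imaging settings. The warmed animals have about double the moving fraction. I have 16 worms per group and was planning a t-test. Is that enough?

Yes, a t-test suits this design, as long as each worm contributes one value.

A doubling deserves a second look when the groups were stilled in different ways. In particular, 3 mM levamisole can raise the moving fraction about that much in these neurons, even inside a chip, while reducing anterograde speed. Your chip contained only S basal, however, and both groups experienced the same pressure. There is no paralytic effect to untangle, and adding drug controls would not help answer your question.

Score the movies blind with a single movement threshold. Divide moving mitochondria by total mitochondria within each animal, plot the two sets of 16 fractions, and use Welch's version of the test unless they are badly skewed. Give the difference in means with its 95% confidence interval. If you also measured speed, present it separately for each direction.

If the difference holds, you can conclude that the warming treatment increased the moving fraction under your imaging conditions.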